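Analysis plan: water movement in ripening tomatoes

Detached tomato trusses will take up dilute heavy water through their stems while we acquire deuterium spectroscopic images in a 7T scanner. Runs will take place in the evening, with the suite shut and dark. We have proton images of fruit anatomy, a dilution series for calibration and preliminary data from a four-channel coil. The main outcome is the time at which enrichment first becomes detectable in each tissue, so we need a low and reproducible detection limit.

The detection limit will be assessed against noise recorded with the magnet room lighting isolated at its circuit breaker. An unlit suite may still contain powered lighting drivers that emit near 46 MHz. Such interference would delay apparent label arrival, yet could escape both proton imaging and a comparison of lamps on with lamps off.

**Preparation.** Facilities staff will identify and mark the breaker, looking in the technical room if necessary. They will confirm that we may operate it and that the intercom, emergency lighting, ventilation and oxygen monitor are unaffected.

**Room assessment.** We will load the coil with a phantom, close the RF door and disable transmission. At one gain and bandwidth, we will collect noise with the lamps lit, with the ordinary switch off, and with the breaker off. Repeated rounds will separate state effects from drift. We will review standard deviations and spectra for all four channels, together with their covariance matrix.

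**Calculation.** For each channel, R = SD(state) / SD(breaker off). The fraction of signal-to-noise ratio retained is 1/R, and equal sensitivity requires R² times the averaging. A hypothetical R of 1.4 would roughly double the time per image.

**Acquisition rule.** Isolation will be the default unless the ordinary switch is shown to be equally quiet. After securing the truss, the operator will alert anyone nearby, close the door and turn off the breaker, regardless of whether the lamps are lit. They will confirm that the setup can still be monitored and compare a short noise scan with a breaker-off reference of similar loading. Excess noise will trigger inspection of other powered devices and the door seal. Power will remain off for the whole run and be restored before unloading.

**Calibration.** Dilution standards and noise prescans will share this room state, because phantom-derived channel weights assume comparable noise covariance in the fruit scans.

**Limits.** Support for isolation is narrow, and we assume no particular gain. If it makes no repeatable difference here, we will use the ordinary switch. Any lighting modification will require reassessment.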